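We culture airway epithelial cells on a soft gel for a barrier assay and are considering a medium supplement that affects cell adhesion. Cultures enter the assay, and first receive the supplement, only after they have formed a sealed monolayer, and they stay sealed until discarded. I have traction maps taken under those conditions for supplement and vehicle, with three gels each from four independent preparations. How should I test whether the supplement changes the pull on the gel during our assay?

The first thing most people would try is a direct comparison of supplement with vehicle, and that is right for your assay.

It becomes unsafe when a conclusion has to cover both open and closed sheets. Control traction can decline steeply between about 80% and full coverage while treated traction stays put, which can flip the direction of the effect. Your cultures are sealed from dosing to disposal, and you are asking only about that period. Adding subconfluent gels would not help your decision.

Reconstruct all the maps with the same settings and calculate root mean square traction for each field. Average the fields within each gel, then the gels within each preparation. For each preparation, take the natural logarithm of supplement traction divided by vehicle traction. Calculate the mean of those four values and its 95% confidence interval, using a t distribution with three degrees of freedom. Exponentiate the mean and limits to obtain a fold change.

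Report this alongside the absolute tractions, and describe it as the supplement's effect on traction in sealed airway monolayers.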